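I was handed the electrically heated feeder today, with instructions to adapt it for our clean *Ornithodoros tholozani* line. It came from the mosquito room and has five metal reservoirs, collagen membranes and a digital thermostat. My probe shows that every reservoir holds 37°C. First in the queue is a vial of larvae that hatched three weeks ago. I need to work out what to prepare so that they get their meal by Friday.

Steady heating still leaves a membrane between the larvae and their food, and they seem too small to attach and feed through one. They can survive and engorge in the blood itself, so what I really need is a water bath.

Mine fall within the workable age of 14–32 days. I'll put five into each conical tube with 100 µL of heparinized bovine blood and leave them overnight at 35°C. Then I'll rinse them three times with phosphate-buffered saline, blot them and separate them into ventilated tubes. The ideal duration is unknown, so I'll start small and log hours and outcomes.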